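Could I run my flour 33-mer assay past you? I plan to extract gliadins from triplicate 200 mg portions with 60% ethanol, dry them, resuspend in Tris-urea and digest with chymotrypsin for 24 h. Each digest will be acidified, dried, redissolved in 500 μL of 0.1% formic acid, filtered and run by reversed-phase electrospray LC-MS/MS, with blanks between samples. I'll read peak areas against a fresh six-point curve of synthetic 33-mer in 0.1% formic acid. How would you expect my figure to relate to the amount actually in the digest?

If I imagine a wrong figure despite clean blanks, tight triplicates and a linear curve, I look for something the standards never experience. Here that is electrospray in the presence of a flour digest. Your standard ionises from clean solvent, while the sample's 33-mer competes with a concentrated mixture of similar gliadin peptides. Urea and Tris mostly elute early and can be diverted, but co-eluting peptides remain. Suppression of tens of percent, or even severalfold, is plausible as a rough estimate, and it would repeat in every replicate.

I also wonder about losses during drying and filtration. Those would lower the result too, although abundant peptides should occupy adsorption sites, making this the smaller concern. Incomplete extraction or digestion affects the flour estimate, but not the comparison with what is in the digest.

I'd expect your figure to underestimate the digest's content, probably substantially and by different amounts for different flours. I'd add isotope-labelled 33-mer before acidification and drying, and calibrate on light/heavy ratios. Failing that, use standard addition to each digest; comparing its slope with the solvent curve will measure the bias.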